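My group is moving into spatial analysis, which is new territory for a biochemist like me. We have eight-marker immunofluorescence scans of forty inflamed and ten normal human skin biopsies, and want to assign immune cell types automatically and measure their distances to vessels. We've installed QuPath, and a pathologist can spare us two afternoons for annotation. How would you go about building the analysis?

I'd do the image analysis in QuPath, segmenting cells, classifying them marker by marker and mapping vessels separately. Develop it on six to eight biopsies spanning normal skin, dense inflammation and your staining batches, and reserve another six for validation.

Start by checking pixel calibration and each channel's staining. Outline epidermis and dermis, excluding folds and damaged edges. Watch for autofluorescent collagen and elastin, which can mimic positive staining.

Segment with the InstanSeg extension, or StarDist on the nuclear channel with about 2 microns of expansion. Larger expansions pick up neighbors' signals in crowded infiltrates. Train an object classifier per marker and combine the calls into types, such as CD3 plus CD8 for CD8 T cells, leaving ambiguous cells unclassified. Simple thresholds are enough for clean, consistent markers, while clustering is better for exploring unexpected phenotypes.

Use the pathologist's first afternoon to agree on definitions and label roughly 50 to 100 cells per type across the training slides, with segmentation ready beforehand. Spend the second labeling small regions of the reserved biopsies, blind to your predictions, so you can calculate precision and recall for each type. Once satisfied, freeze the settings and run all fifty by script.

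Assuming you have CD31 or similar, create vessel annotations with a pixel classifier and fill their lumens. CD31 also labels lymphatics, which podoplanin distinguishes. Without a vessel marker, you'll need manual outlines or restaining. Run "Distance to annotations 2D" and export the cell measurements to R or Python.

For each biopsy and cell type, report density, median vessel distance and the fraction within a preset radius, say 20 microns. Compare groups using patients as replicates. Also compare each biopsy's distances with random positions in its own dermis, because inflamed skin often has more vessels, which brings every cell closer to one by chance.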